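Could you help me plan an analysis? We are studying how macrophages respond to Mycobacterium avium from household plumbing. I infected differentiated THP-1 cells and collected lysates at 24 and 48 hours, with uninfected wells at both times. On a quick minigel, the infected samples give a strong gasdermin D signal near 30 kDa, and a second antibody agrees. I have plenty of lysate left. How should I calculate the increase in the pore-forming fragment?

First establish which signal to measure. Mycobacteria-infected THP-1 cells can give two bands at 30–32 kDa, only one matching the pore-forming fragment. Both antibodies may recognize both bands, and pooling equal bands doubles your estimate. Evidence for this doublet is limited, so check your own lysates.

1. Make a reference by treating differentiated THP-1 cells with 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes.
2. Run it beside your samples on a 12% Bis-Tris gel, loading 20 µg per lane. Use a long run and short exposure to distinguish bands 1–2 kDa apart.
3. Select the band aligned with the reference. Expect the upper one, but let alignment decide. If unsure, mix sample and reference in one lane.
4. Divide that band by actin, then by the corresponding time-matched uninfected ratio. If the uninfected signal is at background, report band/actin alone.
5. Measure any second band separately and label it unassigned, since its activity is unknown.

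Report the result as cleavage. Showing that gasdermin D kills these cells requires a separate death assay with knockout or inhibition.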